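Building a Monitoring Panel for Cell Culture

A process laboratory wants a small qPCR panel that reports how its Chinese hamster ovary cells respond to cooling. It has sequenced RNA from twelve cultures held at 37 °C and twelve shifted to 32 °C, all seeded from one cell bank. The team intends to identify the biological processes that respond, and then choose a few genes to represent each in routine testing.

The panel will only be as sound as the list of processes, so examine replicate variability before running gene-set enrichment analysis (GSEA). Cultures from one bank may have very low dispersion. The signal-to-noise ratio, (μ1 − μ2)/(σ1 + σ2), then rewards abundance as well as fold change. Permuting culture labels yields a null without these extreme scores, and a process containing a few abundant responders can appear enriched. Additional cultures do not remove this error.

Obtain dispersions from the raw counts with edgeR, treating values around 0.01 or lower as a strong warning. Calculate the ratio after median-of-ratios normalization, order genes by mean count, and draw one boxplot per 1,000 genes. If the spread grows steadily past a few tens of reads, submit every expressed gene's signed score to preranked GSEA, with the classic statistic and gene-set permutation. A level spread with dispersions mostly above 0.1 permits label permutation.

Because correlated genes can make preranked results too optimistic, check each chosen process with camera before designing its assays.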